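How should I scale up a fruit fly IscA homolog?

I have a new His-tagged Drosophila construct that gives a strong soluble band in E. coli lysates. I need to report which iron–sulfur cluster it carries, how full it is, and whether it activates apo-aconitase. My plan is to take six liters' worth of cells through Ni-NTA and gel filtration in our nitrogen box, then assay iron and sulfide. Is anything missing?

A poor recovery from that single run could make you dismiss a perfectly good carrier. His-tagged mouse ISCA1 can precipitate without oxygen, yet emerge from an aerobic preparation with close to one transferable [2Fe–2S] per dimer. Mouse ISCA2 purifies happily in a box. Evidence for the precipitation is thin and experience differs among groups, so find out how your fly protein behaves before scaling up.

1. Divide one pellet. Purify one half under nitrogen and the other in air, both cold and in identical buffers.
2. Record UV-visible spectra and compare their shapes before anything else. Oxygen can turn [4Fe–4S] into [2Fe–2S], or move a cluster to other cysteines with little change in iron and sulfide, so a loaded sample may still be altered. Follow up doubtful cases with Mössbauer or resonance Raman spectroscopy.
3. Where the spectra differ, default to nitrogen, even if air gives more protein.
4. Where they match, measure soluble protein, iron and sulfide. For one [2Fe–2S] per dimer, occupancy is the lower of iron and sulfide per monomer. Pick the larger cluster yield, calculated as moles of soluble monomer × occupancy / 2.
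5. Where only air gives usable material, grow induced and uninduced cultures with ⁵⁷Fe and compare their whole-cell Mössbauer spectra. That identifies the cluster before purification, although the form in E. coli need not be the form in flies.
6. Before committing the large batch, confirm on a portion that the cluster withstands gel filtration and freezing and thawing. Use Mössbauer spectroscopy for the final assignment. A blank EPR spectrum does not mean an empty protein, since oxidized [2Fe–2S] is silent.
7. Do the activation assay anaerobically however you purified the donor. Provide at least four irons per apo-aconitase, and include DTT, because building [4Fe–4S] from two [2Fe–2S] clusters takes electrons.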